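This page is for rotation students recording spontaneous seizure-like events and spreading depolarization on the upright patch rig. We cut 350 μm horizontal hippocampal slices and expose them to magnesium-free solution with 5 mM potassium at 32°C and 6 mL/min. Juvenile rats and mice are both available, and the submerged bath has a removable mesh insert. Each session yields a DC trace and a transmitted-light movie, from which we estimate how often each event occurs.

1. Order mice for spontaneous spreading depolarization (SD). Spare rats will not do, because their submerged slices seldom produce it, even at three weeks with flow on both sides. Rat SD calls for a true interface chamber or focal potassium.

2. Use rats for seizure-like events, because roughly three slices in four will produce them.

3. Fit the mesh and confirm that solution runs above and below it. Losing the lower stream cuts the expected SD yield in mice from about four fifths to one fifth.

4. Record in CA3 for one hour. Mouse events begin after about 35 minutes, and around half of SDs never arrive in CA1.

5. Score both events using the trace and movie together, because their initial bursts are similar. SD brings a shift near −3 mV and a creeping bright front, whereas seizure-like events bring small shifts and faint, almost simultaneous brightening.

6. Run mouse slices with two-sided flow before reporting that SD is absent. This tests the rig and also our planning figures, which depend largely on one laboratory.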